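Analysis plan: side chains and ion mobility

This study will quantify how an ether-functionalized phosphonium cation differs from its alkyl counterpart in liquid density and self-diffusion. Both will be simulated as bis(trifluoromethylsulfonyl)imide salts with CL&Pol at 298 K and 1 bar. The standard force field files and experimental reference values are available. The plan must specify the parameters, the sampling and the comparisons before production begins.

Choice of parameters. These cations call for special treatment in CL&Pol at 298 K when their partner is tetracyanoborate. With CHELPG charges, that anion tends to aggregate and diffusion falls several times below experiment. Those salts need atomic dipole moment corrected Hirshfeld (ADCH) anion charges, with Lennard-Jones well depths scaled solely between oppositely charged ions. The anion in this study is bis(trifluoromethylsulfonyl)imide, whose liquids with the same cations agree acceptably with experiment using the existing charges. No refitting is required.

Procedure.

1. We will pack three independent boxes for each liquid, all with the same number of ion pairs, and verify that each is electrically neutral.
2. We will add Drude particles, short-range damping and Lennard-Jones scaling by the normal CL&Pol procedure, following the same protocol for both liquids.
3. Each box will be equilibrated at 298 K and 1 bar, with the Drude motion kept cold by a separate thermostat. Data collected before volume and energy settle will be discarded.
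4. Density will be averaged over the remaining constant-pressure trajectory.
5. Production runs at the mean volume will continue until the center-of-mass mean squared displacements of both ions increase linearly with time.
6. Each self-diffusion coefficient will be calculated as the slope of that linear region divided by six. Any finite-size correction will be applied consistently, and uncertainties will come from the spread among boxes.
7. We will tabulate absolute densities and diffusion coefficients beside the experimental values, because a correct ordering alone does not show that the magnitudes are right.
8. The side-chain effect will be reported as the difference in density and the ether-to-alkyl diffusion ratio for each ion, with propagated uncertainties.

All of the computing allocation will go to this sampling, and production will proceed with the standard anion charges unchanged.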